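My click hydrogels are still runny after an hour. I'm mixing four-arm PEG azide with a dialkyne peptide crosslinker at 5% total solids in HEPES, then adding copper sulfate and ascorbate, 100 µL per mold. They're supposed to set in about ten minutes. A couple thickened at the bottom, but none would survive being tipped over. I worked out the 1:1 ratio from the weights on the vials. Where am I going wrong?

My best bet is the ratio. You need 1:1 azide to alkyne, which means two moles of peptide per mole of four-arm PEG. Vial weights also mislead, since lyophilized peptide is often only 60 to 80% peptide, the rest being counterions and water. Together, those errors can prevent gelation. Recalculate using net peptide content and the PEG's azide substitution, then try small gels at 0.75, 1, 1.25 and 1.5 times the corrected peptide amount.

Next is oxygen, which consumes ascorbate and stalls the catalyst from the surface down. That would fit the thickened bottoms, as would poor mixing. Try 1 mM copper sulfate premixed with 2 to 5 mM THPTA, adding 10 to 20 mM fresh sodium ascorbate last. Mix thoroughly in a tube, transfer immediately and cover the molds. Check that the precursor is near pH 7.4, because residual TFA from the peptide can overwhelm dilute HEPES.

For a quick diagnosis, stir extra peptide into one freshly stalled sample, fresh catalyst and ascorbate into another, and both into a third. Whichever sets shows what was missing.

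If none sets, go to 8 to 10% solids, since dilute mixtures waste crosslinker in loops. If that also fails, check the PEG's azide content and the peptide's mass, because missing reactive ends would explain it.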